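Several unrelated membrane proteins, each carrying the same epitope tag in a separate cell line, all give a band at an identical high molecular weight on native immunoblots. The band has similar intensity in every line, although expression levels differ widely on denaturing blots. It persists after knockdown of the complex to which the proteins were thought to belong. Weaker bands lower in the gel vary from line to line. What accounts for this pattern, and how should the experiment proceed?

The constant band is almost certainly an endogenous protein or complex recognised by the detection reagents. A signal from the tagged proteins should follow their expression levels, and this one also ignores both their identity and the knockdown. The weaker, variable bands are the better candidates for the real species.

There are three explanations to consider, in order of likelihood:

- The tag antibody cross-reacts with an abundant native complex. Such an epitope can be lost in SDS, so clean denaturing blots do not exclude this. A different clone or tag usually solves it.
- The secondary antibody or detection reagent is responsible. Streptavidin reagents, for example, detect large endogenous biotin-containing carboxylases. A directly conjugated primary avoids this.
- An abundant complex binds antibody nonspecifically or carries enough Coomassie to give a signal, particularly in the 700 nm fluorescence channel. Methanol destaining of the PVDF and chemiluminescent detection help.

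One gel should distinguish them. Run untagged parental cells beside a high and a low expresser, in replicate strips, and probe with the original antibody, an independent antibody and no primary. A band in the parental lane confirms background. If it needs the original primary, that antibody is responsible, and if it appears without primary, the cause is the detection system or dye. Should the parental lane be blank, test an empty-vector line and a tagged soluble protein to look for an effect of the vector or tag.

Conclusions based on the upper band should be set aside, and the knockdown repeated with the cleaner detection and depletion confirmed by blotting. Genuine bands should be absent from parental cells and track expression, and those representing the complex should shift or weaken on knockdown. Reprobing for a known subunit shows where that complex actually runs.

If background persists, capture the proteins through the tag, elute natively and blot with a different antibody. Co-immunoprecipitation of an endogenous subunit is a useful independent test, since the background band could be hiding a real one.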